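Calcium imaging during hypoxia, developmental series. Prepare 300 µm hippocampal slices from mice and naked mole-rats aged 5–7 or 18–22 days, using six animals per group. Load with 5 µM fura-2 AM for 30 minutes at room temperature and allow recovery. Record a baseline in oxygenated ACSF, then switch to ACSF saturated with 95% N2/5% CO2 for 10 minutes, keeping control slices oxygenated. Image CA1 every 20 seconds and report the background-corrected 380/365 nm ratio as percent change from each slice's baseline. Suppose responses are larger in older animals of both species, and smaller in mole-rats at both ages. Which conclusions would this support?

Calcium binding lowers fura-2 fluorescence excited at 380 nm, while fluorescence at 365 nm is nearly independent of calcium. A larger response therefore means a larger fall in the ratio. Oxygenated slices show how much change comes from time and illumination alone, and the animal is the unit of replication in an analysis of species and age.

The point most worth weighing is that AM dyes load neurons less well in older slices. Could that create the age effect? Taking a ratio largely cancels the amount of dye, and each slice is compared with its own baseline after background correction. Weak loading mainly adds noise, and any remaining background dilutes the percent change, which would make the older slices appear less responsive. Heavier loading could buffer brief calcium transients in younger cells, but a modest dye load has much less influence on accumulation sustained over ten minutes. Loading is therefore an unlikely explanation for the larger responses in older animals. The species difference also appears at both ages, including the first week, when neurons load readily.

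The measurement is a relative change in an indicator, so a response twice as large need not mean twice the calcium concentration. The groups are matched by days after birth, and the conclusions should be stated in those terms.

Provided the differences exceed the variation between animals, the results support two conclusions. The calcium rise in CA1 during ten minutes of hypoxia increases between 5–7 and 18–22 days in both species, and it is smaller in naked mole-rats than in mice at each age. This is consistent with greater hypoxia tolerance in neonatal tissue, and with mole-rats retaining a more restrained calcium response as they grow.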